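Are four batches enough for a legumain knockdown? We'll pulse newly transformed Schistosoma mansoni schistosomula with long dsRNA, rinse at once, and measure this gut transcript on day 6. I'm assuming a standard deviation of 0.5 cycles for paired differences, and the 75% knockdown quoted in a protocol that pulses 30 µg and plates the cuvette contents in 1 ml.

Best answer: You're borrowing an effect size from a procedure with a much longer exposure. If the effect builds up during that extra time, the borrowed number overstates yours and the experiment is underpowered.

That protocol leaves worms in 30 µg/ml dsRNA, and your rinse doesn't. Soaking alone can give 75% or more for gut and tegument genes, probably through ingestion. Pulsing and rinsing gives 0–15% and about 50%, respectively. With your scatter, detecting even 15% takes nearly forty batches, so four would probably miss it.

Fix delivery first: omit the pulse and soak at 30 µg/ml for six days. Results between labs are mixed, so pilot this against irrelevant dsRNA. Then convert fractional knockdown k to d = −log2(1 − k), and use 8(s/d)² + 2 batches, where s is your standard deviation. If 75% holds, three or four will do.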